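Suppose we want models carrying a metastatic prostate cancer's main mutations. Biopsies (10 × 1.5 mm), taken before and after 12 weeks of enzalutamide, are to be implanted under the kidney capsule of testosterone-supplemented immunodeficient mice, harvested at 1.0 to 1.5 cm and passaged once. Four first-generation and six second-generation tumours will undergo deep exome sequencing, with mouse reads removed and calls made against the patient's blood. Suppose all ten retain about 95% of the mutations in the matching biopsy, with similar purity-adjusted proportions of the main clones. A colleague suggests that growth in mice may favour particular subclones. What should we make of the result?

Let's start with how much room selection has. A 10 × 1.5 mm core is about 18 cubic millimetres, and a roughly spherical tumour 1.0 to 1.5 cm across is about 500 to 1,800. That means five to seven net doublings, more if only part of the core survives, and perhaps ten to fifteen after passage. A subclone growing 10% more per doubling would improve its odds roughly threefold, taking it from 20% to over 40% of the cells. So our colleague's mechanism has time to act, especially as testosterone supplementation changes the conditions for cells taken during enzalutamide treatment.

Now we set that against what we could detect. At an illustrative 200-fold depth, a mutation in a quarter of the reads has a sampling error of about three percentage points, and pooling mutations within a clone tightens that. A shift from 20% to 40% of cells moves heterozygous diploid mutations from about 10% to 20% of reads, which we should see. Yet the proportions stay similar in all ten tumours across both generations. Removing mouse reads and adjusting for purity also deals with the replacement of human stroma.

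Could the 95% hide something? Mutations shared by every cancer cell would survive even a takeover by one subclone, so retention alone would be weak evidence against selection. The stable clone proportions close that gap. A clone at 1% would give only about one mutant read per site and could disappear unnoticed, but that would not remove the main mutations we want.

We should conclude that these models preserve the sampled cancer's main mutations and clonal makeup through one passage, with no sign of selection strong enough to undermine our purpose. We can use them as planned, checking that no key driver lies in the missing 5% and reassessing if we passage them much further.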